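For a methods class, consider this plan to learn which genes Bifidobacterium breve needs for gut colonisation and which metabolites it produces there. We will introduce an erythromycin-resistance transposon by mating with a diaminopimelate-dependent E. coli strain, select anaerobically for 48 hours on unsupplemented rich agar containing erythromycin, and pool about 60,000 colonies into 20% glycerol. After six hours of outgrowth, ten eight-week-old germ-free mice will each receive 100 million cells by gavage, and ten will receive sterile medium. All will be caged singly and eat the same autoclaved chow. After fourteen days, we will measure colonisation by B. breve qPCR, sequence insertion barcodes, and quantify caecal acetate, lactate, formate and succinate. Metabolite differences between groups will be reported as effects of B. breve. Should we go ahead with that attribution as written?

The attribution requires that B. breve be the only organism distinguishing the groups. Diet, age and housing are matched, but the library has been in contact with E. coli, which the sterile medium has not.

Erythromycin cannot be relied on to remove that donor, since E. coli is intrinsically fairly resistant, and it also grows anaerobically. Removal therefore rests on diaminopimelate starvation. This is strong counterselection: growing auxotrophs lyse, and mice do not make the compound. Ordinary donor carryover should dwindle. However, pooling 60,000 colonies without purification also collects any background survivors, potentially including rare cells that have escaped the requirement.

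Would so few matter? Assume one cell per million in the inoculum is an E. coli able to grow in the gut. Each mouse receives 10^8 × 10^-6 = 100. Reaching a billion takes log2(10^9/100), or about 23 doublings. At an assumed three hours each, that is 23 × 3 = 69 hours of the 14 × 24 = 336 available. A hundredfold smaller dose or threefold slower growth would still leave enough time. Rarity therefore offers little protection in a previously germ-free gut, although this cannot establish whether any such cells exist.

Nor would the planned measurements expose them. B. breve qPCR is blind to E. coli, and barcode sequencing is not a purity test. Acetate, lactate, formate and succinate are all products of E. coli mixed-acid fermentation, so contamination could yield entirely plausible results.

The attribution should not go ahead as written, but should be conditional on two checks. Before gavage, plate at least a full dose aerobically on diaminopimelate-supplemented medium, where the donor grows and B. breve does not. At harvest, test caecal contents from both groups by E. coli-specific qPCR. Both will probably be negative, in which case the differences can be attributed to B. breve colonisation with good confidence.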